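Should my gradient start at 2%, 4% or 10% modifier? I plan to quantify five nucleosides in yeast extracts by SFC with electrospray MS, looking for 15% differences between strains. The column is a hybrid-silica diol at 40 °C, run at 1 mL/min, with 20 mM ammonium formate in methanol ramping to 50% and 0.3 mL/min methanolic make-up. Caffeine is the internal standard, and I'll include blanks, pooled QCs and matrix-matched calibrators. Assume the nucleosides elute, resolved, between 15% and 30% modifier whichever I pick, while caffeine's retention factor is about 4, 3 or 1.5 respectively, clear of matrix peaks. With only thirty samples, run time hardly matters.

The nucleosides are resolved with any of the three starts and run time is unimportant, so the choice turns on how reliably caffeine behaves. Its peak area enters every reported ratio, and any variation that it does not share with the analytes eats into your ability to see a 15% difference.

A lower start gives caffeine more retention, which would be useful if it needed separating from the solvent front or from matrix. But a retention factor of 1.5 already puts it beyond the void, and it is clear of matrix peaks in all three cases. Unseen suppression is possible at any of those positions, and your matrix-matched calibrators account for it to the extent that the extracts are alike. Raising the retention factor to 3 or 4 therefore buys little.

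It could also cost some precision. At 2%, the modifier pump delivers only 20 µL/min, and retention in such a compressible, carbon dioxide-rich fluid is more sensitive to small changes in composition and pressure. The make-up flow should keep the spray supplied with solvent, but, assuming it contains no salt, it also dilutes the additive. The combined methanol stream initially contains about 1.3 mM ammonium formate at 2%, 2.4 mM at 4% and 5 mM at 10%, compared with roughly 7 to 10 mM where the nucleosides elute. The ramp will raise those initial values somewhat before caffeine emerges, but the highest start should still ionise it under conditions closest to those of the analytes. The lower starts might well work, though they accept these risks for no needed gain. The usual drawback of a higher start, poorer focusing of early analytes, is answered by the nucleosides remaining resolved.

Start at 10% modifier and run the thirty samples with the blanks, pooled QCs and calibrators you have already planned.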